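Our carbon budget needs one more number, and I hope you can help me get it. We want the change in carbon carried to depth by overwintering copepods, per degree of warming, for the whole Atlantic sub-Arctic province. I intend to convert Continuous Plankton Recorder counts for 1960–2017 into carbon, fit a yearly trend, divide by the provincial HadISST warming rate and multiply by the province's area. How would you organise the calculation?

Start with the denominator, because the recorder's locations in this province do not share the provincial temperature trend. Sampled water can stay flat or cool while the province warms, even with latitude and month accounted for. The gap can equal or exceed the entire signal of about 0.01–0.02°C per year, so your ratio would rest on warming that does not describe your samples.

Extract the monthly 1° HadISST cell-months matching your tows, and separately the full provincial grid. To each, fit:

temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error

Compare the two estimates of b with their 95% intervals, and expect them to disagree. Your carbon trend is not necessarily biased, but this comparison cannot turn it into a provincial one. Nor should you simply divide by the sampled slope, since a value near zero makes the ratio unstable.

Give the budget team the yearly carbon trend for the sampled water, alongside both temperature slopes, and leave out the province-wide figure per degree.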